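Density separation is used to find how much of a soil's carbon is bound to minerals. The heavy fraction emerges full of salt, and rinsing it carries off carbon too, probably by dispersing particles and dissolving organic matter. Soils lose different amounts, so comparisons shift. In general, measuring only what stays behind confuses abundance with retention.

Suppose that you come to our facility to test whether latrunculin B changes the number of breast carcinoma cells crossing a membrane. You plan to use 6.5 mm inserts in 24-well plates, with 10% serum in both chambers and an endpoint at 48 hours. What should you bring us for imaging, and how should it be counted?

If you bring only inserts, you bring the equivalent of the rinsed soil. Cells that have come loose stay in the plate, as carbon stays in the rinse water. If many come loose, crossing will read low, and an active drug may look inactive. A soil analyst can simply skip the rinse, but your cells detach during incubation, so you must recover them.

Under these conditions some carcinoma lines cross and then settle in the lower well, and latrunculin B can increase their number while underside counts stay level. Please bring the plates too. First collect the lower medium and count viable floating cells, then fix the floors with 70% ethanol and wash twice gently with PBS. Count about eight fields per surface, scaling to 1.9 cm² for floors and 0.33 cm² for membranes. Report underside cells, lower-well cells and their sum.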